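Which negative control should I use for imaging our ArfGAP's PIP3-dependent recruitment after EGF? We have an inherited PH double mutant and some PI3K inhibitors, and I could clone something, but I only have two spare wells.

I'd use both wells for the wild-type ArfGAP, one with PI3K inhibitor plus EGF and one with matched DMSO plus EGF. If your main experiment already includes that vehicle control, give the second well to the PH double mutant plus EGF. The inhibitor tests whether recruitment needs PI3K activity, while the mutant only tests whether it needs an intact PH domain, since the substitutions might also disrupt binding to a protein partner.

1. Serum-starve as usual, then pretreat for 30 minutes with 1 µM GDC-0941 or 100 nM freshly diluted wortmannin. LY294002 at 20 to 50 µM also works but is less selective. Avoid isoform-selective inhibitors unless you know which isoform your cells use.
2. Keep the inhibitor present when adding EGF at your usual dose, typically 50 to 100 ng/mL.
3. If imaging live, record a baseline and then every 10 to 15 seconds for 10 minutes, so each cell provides its own unstimulated control. Otherwise, fix at peak recruitment, usually 1 to 3 minutes.
4. Compare membrane-to-cytosol ratios in cells with similarly low expression. A membrane marker helps because EGF-induced ruffles can mimic recruitment.

Sequence the inherited mutant before using it, and check that the substitutions affect the lipid-binding pocket. I'd only clone a replacement now if it fails that check or expresses poorly. If it abolishes recruitment but effective PI3K inhibition doesn't, make the single mutants and test each for PIP3 binding and co-IP with likely partners.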